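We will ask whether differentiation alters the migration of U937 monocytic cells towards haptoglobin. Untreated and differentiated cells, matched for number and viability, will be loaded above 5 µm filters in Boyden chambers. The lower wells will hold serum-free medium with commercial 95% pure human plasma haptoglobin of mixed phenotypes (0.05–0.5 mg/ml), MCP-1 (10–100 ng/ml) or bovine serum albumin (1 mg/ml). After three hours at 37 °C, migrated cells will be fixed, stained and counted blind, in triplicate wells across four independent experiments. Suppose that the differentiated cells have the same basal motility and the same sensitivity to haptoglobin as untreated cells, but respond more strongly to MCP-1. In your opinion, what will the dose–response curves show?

The haptoglobin curves for untreated and differentiated cells should overlap within experimental error, while the MCP-1 curve should be higher for differentiated cells. Both populations should give similar low counts with albumin.

Counts in this assay reflect how many viable cells are loaded, how readily they move unprompted and how strongly they respond to the lower well. The first is matched and the second is equal by assumption, so the curves share a baseline. Equal sensitivity to haptoglobin then gives the same dose dependence in both, probably rising across 0.05–0.5 mg/ml and perhaps levelling off. The stronger MCP-1 response will appear as more migrated cells at effective doses, possibly with a response beginning at a lower concentration. Chemokine curves are often bell-shaped, so flattening or a dip at 100 ng/ml would be unremarkable.

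One might wonder about the 5% of the haptoglobin preparation that is something else. To separate the curves, a contaminant would have to be present at an active concentration and stimulate the differentiated cells preferentially, as MCP-1 does. However, plasma contains only a few hundred picograms of MCP-1 per millilitre, far below the doses tested, and purifying a much larger protein should deplete it further. Both populations also receive the same mixture of haptoglobin phenotypes.

With blind counting and four independent experiments, the design suits the question. It should show that differentiation enhances migration towards MCP-1 while leaving migration towards haptoglobin unchanged.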